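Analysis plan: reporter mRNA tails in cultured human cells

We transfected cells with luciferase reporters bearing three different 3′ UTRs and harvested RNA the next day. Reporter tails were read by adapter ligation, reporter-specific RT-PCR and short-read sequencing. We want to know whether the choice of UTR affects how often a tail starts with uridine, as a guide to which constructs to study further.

Before ranking constructs, we will sequence the same RNA using ribodepleted libraries made without adapter-anchored, reporter-specific PCR. Amplicons can make U look as common as A at the tail's start when other methods find little, and reanalysis cannot exclude that bias. For each construct and method, we will divide tails starting with untemplated U by all tails read across the junction. A few dozen reads distinguish about half from a few percent. We will interpret uridine only where its position and frequency agree between methods, and otherwise report it as possibly technical.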